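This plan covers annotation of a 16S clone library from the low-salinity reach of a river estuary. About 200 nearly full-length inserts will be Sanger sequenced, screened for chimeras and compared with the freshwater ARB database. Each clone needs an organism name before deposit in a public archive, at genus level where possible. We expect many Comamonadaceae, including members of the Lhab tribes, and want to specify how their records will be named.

The usual practice is to copy the nearest reference's label, but for Lhab-A2 this cannot establish a genus, even at complete identity. In one database version, that tribe comprises LimD, within *Limnohabitans*, and GKS16, related to *Polaromonas*. We will record our version, since the mixture's presence in later releases is not established.

Lhab-A1 and Lhab-A3 clones will be named *Limnohabitans*. Lhab-A2 and Lhab-A4 clones will default to Comamonadaceae, with the tribe noted.

As a workable route to a genus name, Lhab-A2 inserts will be realigned in MAFFT together with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Placement will be checked in one bootstrapped tree, with FukuN55 and PIB-25 marking LimD, and clones GKS16 and JEG.e1 marking GKS16. The R-BT065 and Rho-BAL47 probe targets, both present in LimD and absent from GKS16, will serve as corroboration.

Clones with supported LimD placement will be deposited as uncultured *Limnohabitans*. Those joining GKS16, and those with weak support, will be deposited as uncultured Comamonadaceae, tribe Lhab-A2.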